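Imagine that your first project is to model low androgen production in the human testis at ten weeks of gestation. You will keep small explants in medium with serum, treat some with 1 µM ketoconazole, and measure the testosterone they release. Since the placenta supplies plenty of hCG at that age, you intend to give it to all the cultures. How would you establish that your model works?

Copying the womb sounds safe, but it can leave you with treated and control cultures that you cannot clearly tell apart. We have only thin evidence for that. Perhaps stimulation makes up for a partly blocked enzyme, or perhaps the samples simply vary. What we do know is that ketoconazole lowers testosterone in these serum-fed explants when no hCG is added.

Laboratories don't all get the same results, so test both claims at your own bench. Take three or more fetuses of the right age, and spread replicate fragments from each across vehicle and drug, both with and without hCG. Assay the early and late medium separately, so that you notice if controls run down.

Now ask what percentage of its own control's testosterone each drug group has lost. Don't ask which has the smaller p-value, because equal effects can give very different ones.

Is the loss as large with hCG? Then keep it. Is it smaller, while controls secrete steadily without the hormone? Then leave hCG out.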